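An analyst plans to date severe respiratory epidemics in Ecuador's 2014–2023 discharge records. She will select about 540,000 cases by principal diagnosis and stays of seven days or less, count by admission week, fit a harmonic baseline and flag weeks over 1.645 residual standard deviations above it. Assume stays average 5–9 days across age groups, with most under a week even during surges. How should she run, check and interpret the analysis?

If her dates proved wrong despite a good-looking fit, I would first suspect the stay filter, because residual checks cannot see excluded patients. Long stays will disproportionately involve older and sicker people. However, losing a steady fraction shrinks the baseline, excess and residual spread roughly together. To erase an epidemic, the retained fraction would have to fall enough to cancel much of the rise. With most stays under a week even during surges, that is unlikely. At roughly 1,000 cases weekly, clear peaks should survive, although marginal weeks may change.

The other candidate is the fitting period. Pandemic disruption in 2020–2021 could distort the baseline and inflate the standard deviation, hiding ordinary epidemics. This could be substantial, but it is easily handled by leaving those years out of the fit and checking whether her diagnosis list includes COVID-19 codes.

She can proceed with the design. She should count by admission week, fit a trend with annual and, if needed, semiannual harmonics, and refit without obvious epidemic weeks. She should drop the final week or two of 2023, when some patients would not yet have been discharged. The threshold flags about 5% of ordinary weeks by chance, so she should require at least two consecutive weeks and compare them with virological surveillance. A rerun without the stay limit, split by age, should show much the same main epidemics. The flags date periods of excess respiratory admissions, while the counts understate total burden and do not identify the pathogen.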